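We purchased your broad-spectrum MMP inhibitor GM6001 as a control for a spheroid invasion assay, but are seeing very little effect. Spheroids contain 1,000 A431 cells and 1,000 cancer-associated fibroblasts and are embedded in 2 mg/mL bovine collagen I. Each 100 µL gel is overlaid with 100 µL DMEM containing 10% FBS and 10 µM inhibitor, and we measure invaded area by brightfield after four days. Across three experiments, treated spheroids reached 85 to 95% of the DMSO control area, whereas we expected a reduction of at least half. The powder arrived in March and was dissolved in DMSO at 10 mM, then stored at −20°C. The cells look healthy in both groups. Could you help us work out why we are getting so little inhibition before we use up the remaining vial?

The most likely cause is the collagen. Most bovine collagen I is pepsin-extracted, so it lacks the telopeptides needed for cross-linking. Cells can squeeze through or deform these gels with little need for MMPs, especially with contractile fibroblasts leading. Please check the datasheet for "pepsin" or "atelocollagen". If either appears, try acid-extracted rat tail collagen at 2 to 3 mg/mL, where invasion is usually more MMP-dependent.

The next possibility is insufficient exposure. If only the overlay contains inhibitor, the gel dilutes it to 5 µM, and serum binding and four days at 37°C may lower the active concentration further. We suggest 20 to 25 µM in both gel and overlay, with matched DMSO, replacing the overlay every one to two days. Reduce FBS to 2% if the controls still invade well.

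The readout could also be hiding an effect, because brightfield area combines growth, fibroblast migration and A431 invasion. Before using more compound, reanalyze your images for strand number and length outside the core. In the next run, image daily and stain for pan-cytokeratin at the end to score the A431 cells separately.

One plate should distinguish these causes. Compare both collagens, each with DMSO, your current dosing and the revised dosing, using about six spheroids per condition. Inhibition only in rat tail collagen points to the matrix, while improvement in both with revised dosing points to exposure. This should take less than 50 µL of stock.

Degradation is less likely with your storage, unless the stock has been thawed repeatedly or absorbed water. To check, make sure it is fully dissolved, then test it against an active MMP with a fluorogenic peptide substrate, where 100 nM should remove nearly all activity. If it fails, please send us the lot number. If it passes and invasion persists in both matrices, your model is probably largely MMP-independent, and 10 µM Y-27632, which suppresses fibroblast contractility, should be a better positive control.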